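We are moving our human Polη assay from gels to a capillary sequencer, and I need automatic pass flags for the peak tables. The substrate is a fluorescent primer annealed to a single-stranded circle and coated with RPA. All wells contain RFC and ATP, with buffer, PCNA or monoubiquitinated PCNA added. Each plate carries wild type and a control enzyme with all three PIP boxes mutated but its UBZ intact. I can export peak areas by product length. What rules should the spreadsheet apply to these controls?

Most people would first require the mutant's PCNA well to match buffer and allow some stimulation with ubiquitinated PCNA. Those rules would fail good plates. Both clamps inhibit this mutant, apparently because loading hinders access to the primer end, and its UBZ cannot stimulate without a PIP box. Changing the detector leaves that chemistry unchanged.

For each well, sum the peak areas beyond a fixed product length and divide by the total area, including unextended primer. Divide that fraction by the same enzyme's buffer-well fraction. Exclude traces with off-scale peaks, and make sure the buffer wells show enough extension to reveal a drop.

Pass a plate when both wild-type ratios exceed one, both mutant ratios fall below one, and basal activities match your reference. Flag mutant ratios near one for loading or saturation checks. Flag stimulation as a possible sample swap or polymerase contamination.

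The evidence is qualitative and gel-based, so derive your cutoffs from repeated capillary runs of verified preparations. Include wells without RFC during setup to test whether the decrease depends on loading.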